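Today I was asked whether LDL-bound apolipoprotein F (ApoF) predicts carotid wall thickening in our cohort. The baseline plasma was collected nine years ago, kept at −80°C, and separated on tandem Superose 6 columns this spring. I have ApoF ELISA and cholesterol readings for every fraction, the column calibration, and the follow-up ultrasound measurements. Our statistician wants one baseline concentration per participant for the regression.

The predictor has to describe the blood as it was drawn. At −80°C, ApoF slowly leaves LDL and turns up in a new peak near 96 kDa. After nine years, the LDL fractions will hold very little, so a regression on those alone would mostly fit noise.

For each participant, I'll locate LDL by cholesterol and 96 kDa by the calibration, split the ApoF trace at its valleys, and total concentration times fraction volume within each peak. The statistician gets:

Baseline LDL-bound ApoF = (LDL-peak amount + 96 kDa-peak amount) / plasma volume loaded.

The HDL-associated peak at 470 kDa appears stable and stays out of that sum. I do need it to check recovery, since all three peaks should account for about 90% or more of the ApoF in unfractionated plasma.

I'll also confirm that people with and without thickening have similar storage times. The variable will be labeled as reconstructed. Support for it is limited and exact recovery in individuals is unproven, so I won't present it as a personal risk score.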